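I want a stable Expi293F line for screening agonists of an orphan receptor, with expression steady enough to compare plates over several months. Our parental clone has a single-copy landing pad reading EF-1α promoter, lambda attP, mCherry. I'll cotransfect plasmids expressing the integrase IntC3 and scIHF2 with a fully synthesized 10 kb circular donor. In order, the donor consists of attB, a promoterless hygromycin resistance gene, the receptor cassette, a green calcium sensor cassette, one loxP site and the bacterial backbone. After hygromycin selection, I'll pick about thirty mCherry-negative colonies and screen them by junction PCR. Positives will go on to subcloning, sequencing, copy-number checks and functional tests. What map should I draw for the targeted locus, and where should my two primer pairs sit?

The donor is a circle with one attB, and the chromosome has one attP. A single crossover opens the circle at attB and inserts all 10 kb. Nothing is exchanged, so mCherry remains but is separated from its promoter.

The inserted DNA could then change in a few ways. The lone loxP has no partner and no Cre, so the backbone stays. The hybrid att sites might recombine while integrase lingers, but excision would remove resistance and restore mCherry, so those cells should drop out. Inverted insertion is disfavored by the asymmetric att core and would leave the resistance gene without its promoter.

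Donor that lands elsewhere could occasionally trap a promoter, but those cells should remain red and lack the correct junctions. Silencing of the pad could mimic loss of mCherry, but would also fail junction PCR. A donor dimer would give both correct junctions, and an extra random copy would go unnoticed, but the planned copy-number checks address both. Retained bacterial DNA may encourage silencing over months, which is a risk to expression rather than a reason to draw a different map.

For the PCR, each pair needs one primer in the pad and one in the donor, so that leftover free donor cannot score. The donor segment next to mCherry will be the far end of the backbone. A primer in the sensor would have to reach across that whole backbone and could make good clones look negative.

I would draw EF-1α, hybrid att site, hygromycin resistance, receptor cassette, sensor cassette, loxP, bacterial backbone, second hybrid att site and promoterless mCherry. With conventionally oriented sites, the first hybrid is attR and the second attL. The upstream pair should run forward from EF-1α and backward from the start of the resistance gene. The downstream pair should run forward from the backbone end adjoining attB and backward from mCherry. I would include parental DNA spiked with donor as a negative control, and follow the finalists' expression over extended passage. I am very confident of the map, and less certain of any clone's stability.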